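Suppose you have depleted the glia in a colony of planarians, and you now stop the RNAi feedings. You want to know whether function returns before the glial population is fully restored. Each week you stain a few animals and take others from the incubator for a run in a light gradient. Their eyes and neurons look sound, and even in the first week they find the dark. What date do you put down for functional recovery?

At every time point, test the worms both before and immediately after 20 minutes of continuous shaking under direct light. You need that second run because an animal still short of glia can pass when rested. Use rested runs alone, and you may announce recovery before anything has recovered.

So record your five-minute baseline, then put treated worms and matched controls on an orbital shaker at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters away. Keep the water temperature steady. Return them straight to the center of the gradient, with no pause in darkness, and score everyone each minute, giving darker positions higher values.

Now subtract the controls' change from the treated animals' change, allowing for batches and repeated observations. Plot that by week beside your glial counts. Recovery means that an initially negative value approaches zero, with an interval narrow enough to exclude a meaningful deficit.

Be cautious about the date, though. The assay has little evidence behind it, and partial depletion may be hard to detect. Keep some animals on RNAi to check that your challenge still exposes a defect each week.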